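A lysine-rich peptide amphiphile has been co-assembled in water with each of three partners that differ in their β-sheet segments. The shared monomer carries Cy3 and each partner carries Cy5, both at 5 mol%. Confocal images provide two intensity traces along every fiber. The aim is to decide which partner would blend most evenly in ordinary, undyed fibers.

Most people would rank the mean cross-correlations. But the fibers assembled with dyes present, so each score equals native mixing plus a dye effect. Subtracting two scores cancels that effect only if it is equal for both pairs, which sparse, remote labeling does not guarantee. Therefore, reverse the dyes and compare means and distributions. If shifts rival the gaps between pairs, or reorder them, imaging cannot rank them. Rank unlabeled mixtures by agreement between two signs of mixing: circular dichroism departing from the composition-weighted pure signals, and the monomers' hydrogen/deuterium exchange kinetics converging.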